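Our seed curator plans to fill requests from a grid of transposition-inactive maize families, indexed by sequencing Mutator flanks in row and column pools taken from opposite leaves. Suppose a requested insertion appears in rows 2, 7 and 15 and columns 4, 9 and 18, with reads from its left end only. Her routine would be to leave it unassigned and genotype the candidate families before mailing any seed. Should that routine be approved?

Her caution is appropriate. Holding back a call is wasteful when the only objection is a missing junction or a low count. About a quarter of sites in high-cycle nested Mutator libraries are one-ended, and abundance differs several hundredfold between insertions. For a site in exactly one row and one column, accepting either end is a workable policy, checked by testing a sample of such calls.

This site, however, occupies three rows and three columns. They cross at nine families, and as few as three carriers could produce the whole pattern. Families at 2/4, 7/9 and 15/18 would light up the same pools as families at 2/18, 7/4 and 15/9. Recovering the right-hand junction would not distinguish those arrangements. Nor can she safely pair rows with columns by read count, since the same insertion usually gives similar counts and sometimes differs tenfold between its pools.

She should design a locus-specific assay from the recovered left flank and test all nine families, using several siblings from each because the insertion may segregate. Approve the routine, and mail seed only from families that test positive.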